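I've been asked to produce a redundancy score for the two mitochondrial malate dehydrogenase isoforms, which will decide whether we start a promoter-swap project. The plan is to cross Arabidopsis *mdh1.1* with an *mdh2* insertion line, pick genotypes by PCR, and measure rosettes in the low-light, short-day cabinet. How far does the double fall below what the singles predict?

I should get long reads for each compared line, assemble the insertion site, check depth across both flanks, and remake the double with *mdh1.2* before scoring anything. One *mdh1.1* descendant can carry a neighboring 140 kb or so in duplicate while another doesn't, with identical PCR bands and similar long-day growth. That's a lone precedent, but it involves my allele, and the duplication accompanies small, pale rosettes in conditions like mine. I could mistake that for redundancy. I'll recommend the project only if the flanks agree, nothing extra is rearranged, and the new double repeats the defect.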